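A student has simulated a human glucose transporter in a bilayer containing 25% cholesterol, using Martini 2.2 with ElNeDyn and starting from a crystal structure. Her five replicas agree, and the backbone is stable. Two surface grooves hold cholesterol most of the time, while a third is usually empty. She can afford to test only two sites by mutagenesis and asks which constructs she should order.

**1. What must she check first?**
She must compare each groove's bulky side chains with the crystal structure throughout the trajectories. One that belongs against the core may have swung into the membrane, changing her ranking.

**2. Why aren't stable, agreeing replicas enough?**
The network connects only backbone beads, so every replica can share an unnoticed flip.

**3. What if she finds one?**
If experimental structures and atomistic simulations keep that residue inward, she should restart with it inward, restrain its distance to the core throughout equilibration and production, and rank the sites again before ordering.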